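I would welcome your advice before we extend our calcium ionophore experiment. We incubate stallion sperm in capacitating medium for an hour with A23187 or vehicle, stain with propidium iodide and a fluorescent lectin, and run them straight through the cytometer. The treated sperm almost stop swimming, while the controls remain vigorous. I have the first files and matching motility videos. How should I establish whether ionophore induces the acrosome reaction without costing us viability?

A quick analysis could tell you, wrongly, that ionophore improves survival. Your vigorous controls agglutinate, so many of their live sperm fall outside the single-cell gate. Their viability may read 20–30 points too low, with total acrosome reaction inflated. Ionophore immobilizes sperm and releases live cells back into the gate.

In your existing files, check whether control viability falls below motility and whether the gated fraction rises with treatment. Both point to this bias.

Then repeat the experiment, preparing both arms identically. Measure total motility, dilute to one million sperm/mL in Dulbecco's PBS, and stain 1 mL with 1 µL of fixable red viability dye for 30 minutes. Fix in 2% paraformaldehyde before any dispersal, which would injure live membranes. Wash, treat with 1% Triton X-100 for 10 minutes, wash again, and label with FITC-PSA in Accumax. Score PSA-dim cells as reacted.

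Control membrane integrity should now roughly match or exceed motility. Present motility with the intact, total reacted and live reacted percentages, because a live reacted sperm may be unable to swim.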